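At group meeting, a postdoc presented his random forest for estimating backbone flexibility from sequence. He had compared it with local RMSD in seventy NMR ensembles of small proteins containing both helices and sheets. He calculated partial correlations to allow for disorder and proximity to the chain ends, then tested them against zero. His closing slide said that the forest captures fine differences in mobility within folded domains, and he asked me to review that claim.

His test would also reward a program that only finds loops, since ordered loops generally vary more than helices and sheets. I asked him to predict secondary structure from each sequence and rank it coil > strand > helix. He should compute Spearman correlations with RMSD for both that ranking and his forest, protein by protein with ties averaged, then run a Wilcoxon signed-rank test on the paired differences. The claim needs a significant advantage for the forest. Without one, loop recognition may account for all its apparent skill.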